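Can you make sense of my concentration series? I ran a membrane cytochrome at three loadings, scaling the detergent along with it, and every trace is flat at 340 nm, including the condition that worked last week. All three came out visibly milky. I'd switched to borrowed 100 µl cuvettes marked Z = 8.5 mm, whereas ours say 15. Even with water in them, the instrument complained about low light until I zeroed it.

The cuvettes are almost certainly the wrong height. Z is the height of the window's centre, so your 15 mm beam is mostly hitting the cuvette above its 8.5 mm window. That explains the low light with water, and zeroing only hid it. Your samples did aggregate, but those traces can't be rescued.

Use Z = 15 mm microcuvettes, or put a 6.5 mm spacer under the borrowed ones, checking that they still make good thermal contact. Otherwise, return to your usual cuvettes and volume.

Before using more protein, zero on air and check that water reads without a warning, then confirm that a resuspended milky sample reads high at 340 nm. Repeat with fresh samples, capped against evaporation, including last week's condition to check for a temperature offset.

If protein allows, also run the three loadings at one fixed detergent concentration, enough for the highest. Extra detergent can shift the midpoint even at a constant ratio, masking or reversing the protein's effect.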